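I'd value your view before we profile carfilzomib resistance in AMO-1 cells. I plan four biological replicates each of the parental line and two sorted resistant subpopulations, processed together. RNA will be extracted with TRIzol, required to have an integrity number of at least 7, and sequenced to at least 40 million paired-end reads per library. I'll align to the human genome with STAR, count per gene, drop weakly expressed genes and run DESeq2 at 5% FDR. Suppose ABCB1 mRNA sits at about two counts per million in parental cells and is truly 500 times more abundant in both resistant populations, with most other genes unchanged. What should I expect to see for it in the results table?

Two counts per million is low, so I'd first ask whether ABCB1 survives filtering. At your depth, that's roughly 60–80 counts per parental library, comfortably above usual cutoffs and enough for a stable baseline. The resistant samples would reach about 1,000 counts per million, or roughly 30,000–40,000 counts. That's only 0.1% of the library, so normalisation won't be disturbed either.

You should therefore see a log2 fold change close to +9 for each resistant population against parental, with little shrinkage. With four reasonably consistent replicates, the adjusted p-values will be vanishingly small, putting ABCB1 at or near the top of both tables.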